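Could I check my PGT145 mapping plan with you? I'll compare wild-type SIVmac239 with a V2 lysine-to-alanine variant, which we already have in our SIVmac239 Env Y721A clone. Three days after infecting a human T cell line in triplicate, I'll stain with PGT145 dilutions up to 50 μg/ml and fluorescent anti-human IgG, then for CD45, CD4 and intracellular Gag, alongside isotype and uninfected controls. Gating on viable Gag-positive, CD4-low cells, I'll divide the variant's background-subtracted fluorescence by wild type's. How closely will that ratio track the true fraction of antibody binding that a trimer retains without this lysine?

Fluorescence per cell reflects the number of surface trimers multiplied by the antibody bound per trimer. The ratio isolates the second quantity only if both viruses display similar amounts of Env, so each component needs checking for an effect on the first.

The clone carrying the variant is the important one. Y721 lies in the membrane-proximal endocytosis motif of the Env cytoplasmic tail, which normally keeps surface Env low. Y721A impairs that retrieval and raises surface Env, plausibly by roughly severalfold. The variant has this change and the wild-type comparator does not. For illustration, a trimer retaining 30% of its binding, displayed at three times the density, would give a ratio of 0.9 and make an important lysine look dispensable. The V2 substitution could itself alter expression, but that is a less certain and probably smaller effect.

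The gates and controls do not remove this difference. Gag and low CD4 identify productively infected cells without counting surface trimers, while isotype and uninfected samples measure only background. Permeabilisation follows Env staining, so it should not add internal Env to the signal, and the secondary antibody simply reports the extra PGT145 bound.

PGT145 concentration has a separate effect. At 50 μg/ml, a weakened site may still approach saturation, hiding a loss of affinity. The dilution series can reveal this as a shift in half-maximal concentration, which is much less sensitive to Env abundance, provided the curves reach plateaus.

As planned, the ratio will probably overestimate retained binding substantially, and could exceed one despite a real loss. The variant should be compared with its own Y721A parent, with the lysine intact. Surface Env should also be measured in parallel with an antibody whose epitope is independent of V2, and the full PGT145 curves compared after normalising to that signal.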